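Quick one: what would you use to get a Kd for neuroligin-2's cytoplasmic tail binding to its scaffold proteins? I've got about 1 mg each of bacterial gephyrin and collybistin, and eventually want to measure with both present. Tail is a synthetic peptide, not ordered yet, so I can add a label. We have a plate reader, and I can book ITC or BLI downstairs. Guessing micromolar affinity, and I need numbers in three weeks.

I'd use fluorescence polarisation, provided your reader has the optics. It suits micromolar binding and three-component mixtures, whereas ITC could consume most of each prep in one or two runs.

Order the peptide today at 95% purity, with N-terminal fluorescein on a short linker, plus an unlabelled version. The whole tail is too long for routine synthesis, and gephyrin and collybistin recognise different motifs, so short peptides mean one for each. Check that your collybistin includes the SH3 domain, which binds the proline-rich region.

Use 20 to 50 nM peptide in HEPES, 150 mM NaCl, 0.5 mM TCEP and 0.01% Tween, at 15 µL per well in black, low-volume 384-well plates. Titrate protein in twelve twofold steps from about 50 µM and read after 30 minutes. Each series uses roughly 0.1 mg, so pilot once before doing replicates. Compete with unlabelled peptide to exclude dye binding, and report a lower limit for Kd if the curve barely bends.

With both present, titrate one against a fixed concentration of the other. Treat that Kd as apparent, since the scaffolds can also bind each other, and use a peptide spanning both motifs to test bridging. Stick to one gephyrin gel filtration pool, because trimers need added lipid to assemble stably with SH3-deleted collybistin, whereas higher oligomers don't. The SH3-containing form may differ, so compare pools if you have both.

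Without polarisation optics, order biotinylated peptide for steady-state BLI. Load the sensors sparsely, because trimeric gephyrin can look artificially tight through avidity.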